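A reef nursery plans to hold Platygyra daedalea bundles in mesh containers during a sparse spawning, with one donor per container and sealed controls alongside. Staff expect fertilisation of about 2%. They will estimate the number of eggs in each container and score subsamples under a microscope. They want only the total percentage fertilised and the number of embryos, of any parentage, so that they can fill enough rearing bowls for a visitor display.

**Question 1. When can counts from this arrangement mislead, and does that apply here?**

They mislead when fertilisation above the control value is credited to other colonies. Platygyra daedalea bundles can self-fertilise at low levels in mesh even when sealed controls show nothing. In a sparse spawning, all the apparent outcrossing could therefore be selfing, and measuring true outcrossing takes genotypes from larvae and candidate parents.

The nursery, however, wants embryos of any parentage. A selfed embryo belongs in that total just as an outcrossed one does, so ordinary counts answer its question.

**Question 2. How should staff obtain their two figures?**

First, they should note each donor's spawning time and label its container and control. At three hours, they should gently mix each container's contents in a known volume and count measured subsamples to estimate the total number of eggs and embryos. They should score developing embryos and unfertilised eggs in those subsamples, taking care not to mistake fragments for cleavage, and score the controls in the same way. Repeating the scoring at six hours picks up late developers.

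The fertilised fraction is the number of embryos divided by the sum of embryos and unfertilised eggs scored. Multiplying by 100 gives the percentage. Multiplying the fraction by the container's total gives its embryo yield. For example, 2% of 20,000 eggs would be 400 embryos. Control counts should be recorded alongside without being subtracted, since every embryo needs room in a bowl.

**Question 3. What should the record say, and is further testing needed?**

It should give total fertilisation for each donor, the number of eggs scored, the scoring time and the estimated yield. Calling the figure total fertilisation is accurate whatever the sperm source, so no paternity work is needed. Staff should add up the yields, divide by their usual stocking number per bowl, and prepare that many bowls.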